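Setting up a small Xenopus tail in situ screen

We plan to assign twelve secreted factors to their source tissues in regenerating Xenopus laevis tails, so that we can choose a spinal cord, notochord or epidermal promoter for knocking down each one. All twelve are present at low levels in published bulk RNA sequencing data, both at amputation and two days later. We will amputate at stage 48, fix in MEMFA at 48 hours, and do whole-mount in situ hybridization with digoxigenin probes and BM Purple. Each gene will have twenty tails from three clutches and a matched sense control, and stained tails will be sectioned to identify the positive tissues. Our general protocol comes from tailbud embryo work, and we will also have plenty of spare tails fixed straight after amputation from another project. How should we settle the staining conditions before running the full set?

A stage 48 tail is a much less uniform target than a tailbud embryo. The epidermis is exposed, while the spinal cord lies deeper and the notochord sits inside a collagenous sheath. A tailbud protocol could therefore stain the surface well and barely reach the other two tissues. With weak transcripts, that risks making a broadly expressed factor look epidermal and sending you to the wrong promoter. Sectioning afterwards cannot reveal RNA that the probe never reached, and a clean sense control says nothing about access.

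The spare tails look ideal for solving this, since all twelve genes are present at amputation. However, bulk detection at both times does not mean that the same cells express them, and the specimens differ physically. A freshly cut tail has an open end through which reagents can enter the notochord and spinal cord. By 48 hours, that end is sealed by wound epidermis and carries a delicate bud. Conditions chosen on the spares could either miss the deep tissues or digest the regenerate you want to score.

Other worries are smaller. Twenty tails from three clutches should cover biological variation, though they would all share any penetration bias. BM Purple suits long development and survives sectioning, so I see no reason to change the detection chemistry.

I would settle the conditions in a small pilot on tails fixed at 48 hours, exactly as for the screen. Try your usual proteinase K treatment alongside roughly half, double and four times the exposure, keeping fixation constant. Use known markers for the three tissues, such as sox2 for spinal cord, shh for notochord and floor plate, and an epidermal keratin. Section these tails and choose the mildest treatment that labels the deep tissues in both stump and bud while leaving the epidermis intact.

As one precaution, include two of your weak candidates with their sense controls and develop them for as long as the screen will need, because abundant markers can succeed under conditions that miss scarce RNA. If no treatment gives both access and preservation, hybridize on sections instead. I am fairly confident that the spares would be a misleading guide, though only the pilot can show whether whole mounts will be adequate.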